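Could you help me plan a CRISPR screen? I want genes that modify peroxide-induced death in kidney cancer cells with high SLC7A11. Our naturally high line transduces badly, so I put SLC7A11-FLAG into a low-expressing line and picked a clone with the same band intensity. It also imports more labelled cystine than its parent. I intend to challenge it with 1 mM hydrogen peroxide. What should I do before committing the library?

First establish that your clone transports as much as the high line. It probably falls short, because introduced SLC7A11 tends to deliver less uptake per unit of protein. That could invert your screen: at this peroxide dose, about fivefold uptake can protect, while nearer tenfold can promote death.

1. Assay the parent, the natural line and several clones together, including clones with much stronger bands. Use unstressed cells, since peroxide raises uptake.
2. Keep the [14C]cystine incubation within the linear range, and confirm specificity with erastin.
3. Divide each line's background-corrected counts per cell by the parent's.
4. Choose the clone closest to the natural line on that ratio, however heavy its band.
5. Confirm that it responds to peroxide as the natural line does, then introduce the library.

The likely explanation is that added SLC7A11 competes with other transporters for SLC3A2, which it needs to reach the surface. This is unproven, and the evidence comes from a few lines with C-terminal tags, so let your assay determine the size of the gap.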